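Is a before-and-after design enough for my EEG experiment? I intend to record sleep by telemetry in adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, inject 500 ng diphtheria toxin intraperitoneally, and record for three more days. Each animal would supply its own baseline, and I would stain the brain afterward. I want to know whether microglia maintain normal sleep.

No. That injection reduces microglia, lung interstitial macrophages and some lung monocytes together, and a baseline cannot separate them. Assume lung loss, and count those cells in companion mice at 24 hours.

Also record mice given 50 ng, which depletes the interstitial macrophages but spares microglia. Include injected receptor-negative littermates at both doses. This is a reasonable first control, though unvalidated. Receptor-dependent sleep changes at 50 ng do not require microglial loss, while changes confined to 500 ng could still be peripheral. Add the low-dose recordings, and verify intact microglia afterward.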